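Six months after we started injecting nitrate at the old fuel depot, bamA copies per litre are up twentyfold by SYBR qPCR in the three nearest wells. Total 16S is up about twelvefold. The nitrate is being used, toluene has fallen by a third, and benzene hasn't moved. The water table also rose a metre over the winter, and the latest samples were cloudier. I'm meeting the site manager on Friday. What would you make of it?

Nitrate is plausibly stimulating toluene degradation, but this doesn't prove it. Relative to 16S, bamA rose only about 1.7-fold, and it marks anaerobic aromatic degraders generally. Broad primers with SYBR may also count unrelated genes. Extra sediment could inflate both counts, and the higher water table could shift concentrations. Benzene often persists under nitrate, and its stability argues against simple dilution.

1. Before Friday, compare toluene to benzene ratios over time in treated and untreated wells.
2. Resample by low-flow pumping at stable turbidity, adding bssA and benzylsuccinate for toluene degradation. Before relying on bamA or bssA counts, compare with an uncontaminated well and deep-sequence the products.
3. If that's ambiguous, use compound-specific isotope analysis.

I'd tell the manager that toluene looks encouraging, but benzene may need another treatment, such as oxygen delivery.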